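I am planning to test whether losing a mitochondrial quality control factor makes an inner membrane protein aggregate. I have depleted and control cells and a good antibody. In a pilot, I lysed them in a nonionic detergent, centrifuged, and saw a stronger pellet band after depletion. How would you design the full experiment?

Build it around a comparison of sonicated and unsonicated lysate. Gentle lysis leaves both resistant aggregates and readily dispersed material in the pellet, so your pilot shows only reduced extractability, however often you repeat it.

1. Extract both cultures at about 2 mg/mL protein, reserve some input, and divide each lysate in two.
2. Sonicate one portion while it is still in detergent, before any spin. Begin with eight 5-second pulses on ice, without foaming. This is the step that can reverse your conclusion.
3. Centrifuge all portions at 20,000 × g for 15 minutes at 4°C, keeping the supernatants.
4. Wash the pellets twice with PBS and dissolve them in the starting volume of buffered 8 M urea with 1% SDS, mixing for an hour.
5. Blot equal volumes and calculate pellet/(pellet + supernatant).

Choose a power at which SOD2 and VDAC are extracted while a known aggregating protein stays pelleted in depleted cells. An excess of your target that withstands this treatment supports aggregation. An excess that disappears should be reported as detergent-insoluble but sonication-sensitive.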